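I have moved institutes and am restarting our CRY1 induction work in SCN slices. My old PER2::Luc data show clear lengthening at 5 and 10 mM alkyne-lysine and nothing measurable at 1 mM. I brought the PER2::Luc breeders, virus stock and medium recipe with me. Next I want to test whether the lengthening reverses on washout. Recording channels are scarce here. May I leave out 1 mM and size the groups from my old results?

Yes to both. I would urge you to keep the low dose if you were switching to a line such as pCry1-Luc. There PER2, a partner of CRY1, is unmodified, and a dose that looks inactive in the fusion line can clearly lengthen the period. You brought your own breeders, however, so the reporter is unchanged and your old dose curve is the right guide. A dose with no measurable effect gives you nothing to reverse.

Run vehicle, 5 mM and 10 mM. Take your previous 5 mM effect relative to vehicle, along with its SD, and allow about 19 × (SD/effect)² + 1 slices per group. That gives 80% power for two comparisons, and a full reversal should be about as large as the original lengthening. Add spares at your usual failure rate.

Spread the groups evenly across recording runs. Collect several cycles before treatment, during it and after washout, changing the medium on the controls too. Then compare each dose's period change on washout with that of vehicle.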